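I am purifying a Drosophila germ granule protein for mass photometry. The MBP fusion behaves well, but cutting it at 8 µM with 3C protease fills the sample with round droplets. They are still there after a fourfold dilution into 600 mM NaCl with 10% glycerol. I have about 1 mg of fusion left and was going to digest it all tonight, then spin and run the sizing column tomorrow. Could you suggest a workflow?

Hold off on tonight's digest, because tomorrow's spin could remove most of your protein. Some condensates, such as those of yeast Edc3 and Pat1, form below 1 µM and withstand salt and glycerol, yet yield to arginine. Less is needed at one hour than at one day, so test it on fresh droplets. The evidence comes from imaging a few yeast proteins, and you must establish the dose and yield for yours.

1. Leave most of the fusion intact. Put small portions in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, and cleave at your intended working concentration.
2. Within an hour of droplets appearing, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM. Equalize the final protein concentrations, and include high-salt and glycerol tubes.
3. Examine each under the microscope, save an unspun sample, and centrifuge. Load equal volumes on a gel and calculate soluble fraction = supernatant band / unspun band for the cleaved protein. Take the lowest dose with nearly full recovery.
4. Confirm that 3C cuts at that dose, then digest the main batch with arginine already present. Include it in the column buffer and every clarification, since droplets can return without it.
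5. If arginine blocks cutting, check that a trial pellet redissolves. Then cleave without it, pellet promptly, rinse briefly and resuspend immediately in arginine. A more concentrated stock may need more. Clarify, and save all fractions until you locate the protein.
6. Measure that day, diluting just before acquisition. Give the blank and calibrants the same residual arginine as the sample.
7. Compare oligomer mass, aggregates and, if possible, binding with material that never condensed. Try two residual arginine levels, because it may also loosen native oligomers.

Do not count on rescuing old droplets, which may have become fibrillar.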